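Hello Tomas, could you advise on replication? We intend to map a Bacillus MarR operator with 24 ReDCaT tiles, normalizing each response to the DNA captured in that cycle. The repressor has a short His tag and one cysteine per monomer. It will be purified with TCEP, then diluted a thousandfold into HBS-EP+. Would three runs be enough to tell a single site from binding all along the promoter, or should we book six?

Uneven probe loading is what people generally fear, and your normalization takes care of it. It does assume, though, that you know the mass of the particle that binds. Whenever particles can combine, a mass-based assay may overstate binding, and it will do so in every repeat. Replication shrinks scatter and leaves that bias untouched.

After a thousandfold dilution, you can't rely on the TCEP to protect your cysteine, and HBS-EP+ supplies no reductant. An oxidized MarR repressor with one cysteine per monomer can give large responses on all tiles, probably because disulfides join its dimers. Six runs could agree beautifully that the protein coats the promoter while concealing a single operator. Nor could you simply halve the numbers, as the size of the inflation is unknown.

Three runs are a reasonable start, provided that each has fresh 1 mM DTT in both running and dilution buffer. Use the time saved to cover 10, 100 and 1,000 nM and an unrelated probe. Calculate the expected maximum as captured DNA response × (dimer mass/probe mass) × 0.78. Responses well above that suggest multimers or multiple sites. If the first run is positive throughout, hold the other two and repeat it with pre-reduced protein, all else constant. Leave lower concentrations, extra salt and competitor until you have tested oxidation.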